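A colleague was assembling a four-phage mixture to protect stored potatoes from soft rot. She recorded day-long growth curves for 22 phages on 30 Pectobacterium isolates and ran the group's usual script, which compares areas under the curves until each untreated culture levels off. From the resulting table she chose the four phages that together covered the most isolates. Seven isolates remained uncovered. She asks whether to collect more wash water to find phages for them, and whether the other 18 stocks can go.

Keep the stocks and postpone the sampling, because the coverage table may be incomplete. Some phages lyse a culture only after the untreated control has entered stationary phase. The script has stopped counting by then, so a phage covering those seven isolates could already be in her refrigerator.

She should rebuild the table from the existing readings. For every pair, calculate R as the infected culture's area from 0 to 24 hours divided by the area of that isolate's control over the same period. Count R below 0.8 as a hit, provided that replicate controls do not vary that much. In a separate column, give the time when the cumulative ratio first drops below 0.8.

Next, she should inspect the curves behind any changed calls and confirm hits by plating dilutions of purified phage. She can then choose four phages with complementary coverage, keeping slow ones eligible and sequencing candidates to exclude temperate phages. Late lysis is documented in few phages and may be absent here. Any isolates still uncovered would justify new sampling.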